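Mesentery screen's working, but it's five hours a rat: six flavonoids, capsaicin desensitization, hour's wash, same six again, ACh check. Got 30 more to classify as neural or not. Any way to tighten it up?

Fix the readout first, since NO-dependent flavonoids could look neural. CGRP released by capsaicin can suppress mesenteric endothelial NO within an hour, while prostanoids keep ACh relaxation normal. Changing the wash won't reliably help. Check your prep by comparing ACh after capsaicin and vehicle in 70 mM KCl plus 10 µM indomethacin.

For speed, run control and desensitized rings side by side on a wire myograph. Give half capsaicin (10 µM, 20 minutes) and half vehicle, washing during equilibration. That removes the second pass and controls for rundown. Check first that a known neural hit reproduces in rings.

If you need the perfused bed, test more compounds per rat and repeat only the active ones after capsaicin, with vehicle time controls.

Either way, verify desensitization with a capsaicin rechallenge, and rotate compound order because flavonoids can wash out slowly. Call hits, including earlier ones, "capsaicin-sensitive" until the difference persists at matched tone in indomethacin plus nitro-L-arginine (100 µM, at least 45 minutes). Confirm in several rats with 300 nM CGRP(8-37), without capsaicin.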